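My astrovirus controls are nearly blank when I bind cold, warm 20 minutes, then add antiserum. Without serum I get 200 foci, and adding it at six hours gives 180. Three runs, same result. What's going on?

Most likely, 20 minutes is simply too early. Astrovirus can take around two hours to reach half-maximal escape from polyclonal serum, longer even than genome release, so endocytosis or uncoating times are poor guides. The timing depends on the antibody and cells, so treat two hours as a starting estimate. Getting 90% of your foci at six hours shows that the virus does escape, and argues against serum toxicity or interference with staining.

Slow warming could be contributing, since a plate moved from ice to an incubator can spend much of those 20 minutes below temperature. Add 37°C medium and stand the plate on a prewarmed metal block. Less likely, the stop itself delays entry, if you chill or wash the cells when adding serum, so add it in warm medium.

Next, run one time course, adding antiserum at 0, 20, 60, 90, 120, 180, 240 and 360 minutes, with matched no-serum wells. Time zero should be nearly blank. Include a 20-minute set warmed your old way: if rapid warming gives clearly more foci, temperature lag matters. Keep trypsin activation identical and fix everything at the same time after warming.

For inhibitor experiments, choose the time giving about half the no-serum count, where you can see changes in either direction, or the early plateau if you just want a robust control. Recalibrate if you change the serum, dilution or exposure conditions. Confirm effects independently of the serum with an ammonium chloride addition time course (about 20 mM), which times the acid-sensitive step. Compare fold delays between the assays, without subtracting their half-times.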